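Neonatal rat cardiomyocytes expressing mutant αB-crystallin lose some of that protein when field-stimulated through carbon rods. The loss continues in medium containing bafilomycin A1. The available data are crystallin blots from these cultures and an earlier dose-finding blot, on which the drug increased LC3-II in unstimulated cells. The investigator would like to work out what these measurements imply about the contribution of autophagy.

The customary argument takes the dose-finding blot as proof of inhibition, but this assumes that current leaves the drug's effect intact.

Consider how the band arises. LC3-II at harvest equals its starting amount, plus formation, minus degradation. If formation is equal, the drug-minus-vehicle difference, D, measures the degradation prevented. Dose finding supplies only D(sham), whereas the crystallin conclusion depends on D(stimulated). Stimulation can erase most of the accumulation, so the second quantity must be measured.

Two differences require four groups: vehicle and bafilomycin, each with and without stimulation. Keep the drug present throughout and normalize LC3-II to a loading control. Because accumulation could resume afterward, harvest as the current stops. Once D(sham) is clearly positive, calculate:

R = D(stimulated) / D(sham).

An unchanged drug effect predicts a ratio of one. A value well below one, beyond replicate variation, leaves the block unverified, so crystallin loss cannot be declared autophagy-independent. It does not prove restored degradation, since reduced formation also lowers R. Evidence for this interference is limited, and measuring R shows whether cardiomyocytes share it.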